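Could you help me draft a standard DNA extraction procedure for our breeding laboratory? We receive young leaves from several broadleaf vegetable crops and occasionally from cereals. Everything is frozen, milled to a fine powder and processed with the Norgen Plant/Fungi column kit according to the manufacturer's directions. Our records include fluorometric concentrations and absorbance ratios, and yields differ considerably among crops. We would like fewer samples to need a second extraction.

The main change I suggest is to choose lysis temperature by plant group. Start eudicot crops at room temperature and keep cereals at 65°C. Heating everything seems safe, yet in this CTAB system it can reduce recovery, perhaps because co-extracted polysaccharides impede silica binding.

1. For vegetables, vortex up to 100 mg of powder with 500 µL Lysis Buffer L and 1 µL RNase A for 20 seconds. Incubate for ten minutes near 25°C with two or three inversions, then resume the kit procedure at Binding Buffer I.
2. Validate each species, because support is narrow, especially for grasses. Divide about ten powders into equal masses and vary only temperature.
3. From fluorometric yields, calculate exp(mean(ln(unheated/heated))). Keep species separate so that gains cannot conceal losses.
4. Adopt unheated lysis where yield improves, A260/A230 approaches 2.0–2.2 and the DNA remains intact.

Responsive crops should give around 1.5 times the DNA, and squash around triple, while a grass may lose about a quarter. If you move to an SDS-based kit, return to heated lysis as your default.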